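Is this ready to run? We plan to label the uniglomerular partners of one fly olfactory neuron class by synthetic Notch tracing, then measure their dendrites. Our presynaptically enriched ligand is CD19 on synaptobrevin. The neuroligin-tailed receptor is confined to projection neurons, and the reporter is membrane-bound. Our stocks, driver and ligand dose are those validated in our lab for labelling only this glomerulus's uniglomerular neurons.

**Best answer:** Local interneurons won't obscure your dendrites, since they lack the receptor.

Presynaptic enrichment catches my eye more, because a molecule can sit in the right place and still do its job badly. Neurexin fusions can look convincing yet label other glomeruli's neurons, probably through ligand at nonsynaptic contacts. Reports vary between labs, so each setup needs checking against non-partners.

That trap requires appearance to be your evidence for specificity, however. Your evidence is the labelling itself, with the same constructs, dose and glomerulus, so the check is already covered. Synaptobrevin with that receptor is also a recommended pairing in the antennal lobe. Set up the crosses with your usual driverless controls, image the reporter, and measure the uniglomerular dendrites as planned.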